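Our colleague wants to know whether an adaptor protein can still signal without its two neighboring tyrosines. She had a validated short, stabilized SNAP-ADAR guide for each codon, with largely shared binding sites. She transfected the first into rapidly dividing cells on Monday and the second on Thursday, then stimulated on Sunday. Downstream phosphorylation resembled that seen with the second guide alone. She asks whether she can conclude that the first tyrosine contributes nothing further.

Most people would space out overlapping guides as she did, but by Sunday her first edit had probably faded, so the conclusion is unsupported. These guides appear to edit and leave, which should make spacing unnecessary. She should transfect both together at their validated doses, repeat at 48 hours and stimulate near 72, adjusting for protein turnover. Since evidence is limited, she should check each site's editing against dose-matched wells with a non-overlapping, enzyme-recruiting partner. Before interpreting residual signaling, she should sequence individual amplicons to see how many carry both edits.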